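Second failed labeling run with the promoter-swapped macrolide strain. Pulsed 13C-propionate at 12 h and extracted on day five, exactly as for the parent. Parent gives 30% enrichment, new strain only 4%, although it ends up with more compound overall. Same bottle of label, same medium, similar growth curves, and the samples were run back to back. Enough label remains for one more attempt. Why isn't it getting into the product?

Most likely the promoter swap changed when the macrolide is made, so your 12 h pulse no longer overlaps with most of the production. Even a strong, nominally constitutive promoter can start production later than the native one and keep it going for days longer. Propionate is quickly consumed by central metabolism, and anything made after it has gone comes from unlabeled precursor. Timing depends on the promoter, host and medium, and an earlier start is possible, so measure it before moving the pulse. Similar growth curves would not reveal either shift.

There are three explanations worth separating:

- The pulse misses the production window. If much of the compound accumulates after propionate disappears, spread the label across that period. If much is already present at 12 h, start earlier and wash the inoculum.
- The extra product dilutes the label. Multiply enrichment above natural abundance by titer for each strain. Dilution alone needs roughly seven to ten times more compound, so a twofold increase would explain only part of the gap. If the totals match, use more label per mL in a smaller culture.
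- Unlabeled methylmalonyl-CoA dominates during production. This supply comes from succinyl-CoA and amino acid breakdown, and becomes the main suspect if timing and titer look similar. Feed more propionate or reduce the complex nitrogen, checking first that production holds.

Before spending the label, rehearse with both strains and unlabeled propionate. Measure product at 6, 12, 18, 24 and 30 h, then every 12 h through day five, or longer if it is still rising, along with residual propionate if you can. Include a flask on the intended feeding schedule, since propionate can alter growth and titer. Also revisit your existing mass spectra. A small, multiply labeled population beside a large unlabeled one indicates a timing mismatch, whereas uniformly light labeling suggests a diluted precursor pool.

For the final run, split the label into four to six doses, around 1 mM each as a starting point, across the steepest part of the new strain's production curve. Shrink the culture if necessary, using the same volume in the rehearsal. Harvest 12 to 24 h after the last dose, and freeze an aliquot before every addition so that you have earlier material if enrichment falls.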